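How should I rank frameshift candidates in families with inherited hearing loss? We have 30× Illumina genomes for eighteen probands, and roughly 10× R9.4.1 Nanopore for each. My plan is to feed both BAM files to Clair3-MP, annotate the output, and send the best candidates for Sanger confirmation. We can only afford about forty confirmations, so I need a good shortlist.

Build the shortlist from Illumina-only calls, then rank by rarity, inheritance and gene relevance. Shallow R9.4.1 reads disagree about repeat lengths and muddy good short-read evidence, even for a model trained on that mix. Expect perhaps threefold more errors, especially among indels, which is what frameshifts are. Combining pays with Illumina below about 15×, or with Nanopore near 30× for SNPs and duplications. Experience varies between labs, so test a held-out truth genome at your depths, and combine only if indel (1 − joint F1)/(1 − Illumina F1) is under one.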